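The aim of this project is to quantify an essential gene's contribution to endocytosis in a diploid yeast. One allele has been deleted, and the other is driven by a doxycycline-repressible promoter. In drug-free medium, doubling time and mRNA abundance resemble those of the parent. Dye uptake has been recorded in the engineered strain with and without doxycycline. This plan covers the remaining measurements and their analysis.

The drug-free control has one allele and no native promoter, and its uptake has never been compared with the parent's. It could therefore be a partial loss-of-function mutant, whatever its doubling time and mRNA level. Treatment would then expose only the additional defect, possibly well under half of the total. How often this happens is unknown, so we will test it directly.

**Strains.** We will construct an add-back by integrating the gene into the engineered strain with its own promoter and terminator, starting with about 1 kb on each side.

**Measurements.** Doxycycline will be titrated to reduce the transcript with little loss of growth. Parent, engineered strain and add-back will then be assayed in the same sessions, with and without drug, using independent cultures.

**Estimates.** W will denote uptake in the untreated parent, U in the untreated engineered strain and R in the repressed strain. If the drug alters parental uptake, R will first be divided by the parent's treated/untreated ratio. We will report the baseline U/W, the repression effect R/U and the total R/W = (U/W) × (R/U), with confidence intervals.

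**Interpretation.** The baseline will be examined first, against a margin of meaningful change fixed in advance.

- If its interval lies wholly inside that margin around 1, R/U will be accepted as adequate for uptake.
- If U differs from W and the add-back restores uptake, we will conclude that the gene affects endocytosis, even with R/U near 1.
- If rescue fails, we will investigate secondary mutations, construct effects and the add-back itself.
- If the interval is too wide to decide, the baseline will be reported as unresolved.

**Confirmation and limits.** An independent transformant will be tested, and untreated cells will be challenged with heat or cell wall stress to look for hidden impairment. Because rescue restores dosage and regulation together, the heterozygous deletion will be included to distinguish them. R/W may still understate complete loss of the gene.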